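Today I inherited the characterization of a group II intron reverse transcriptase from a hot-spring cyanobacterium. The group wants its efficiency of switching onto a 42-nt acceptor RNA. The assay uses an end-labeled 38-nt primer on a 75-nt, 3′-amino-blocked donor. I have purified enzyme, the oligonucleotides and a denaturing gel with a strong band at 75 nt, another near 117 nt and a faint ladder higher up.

The sum 75 + 42 fits, but so do other sums. A jump into the middle of a second donor could give the same length, and an amino block doesn't reliably prevent entry there or at the end. Unannealed primer initiating at a donor's end would give about 113 nt. The evidence for such mixtures comes from one enzyme with a little excess primer, so I can't borrow a correction factor. I have to read what's in our bands.

I'll start by repeating the reaction alongside one without acceptor and one with acceptor as the primer's only available template. In the former I'll look near both 117 and 150 nt. A native gel will show how much primer is annealed. I could mop up free primer with more donor, though that offers more donor to jump to.

From the denaturing gel I'll take U, the 75-nt signal plus its slightly longer companion from non-templated addition, leaving out primer and partial copies. I'll divide all the longer material into regions with intensities I. An end label needs no length normalization.

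Most of my effort goes into excising and sequencing each region. Amplification mustn't require acceptor sequence, or I'd lose the very molecules I'm checking for. Roughly 100 independent reads apiece should put me within about ten percentage points.

For each region, c is the share of reads that begin with a correctly primed, finished donor copy, and a is the share of all reads where such a copy runs on into acceptor. I'll tolerate a few junction nucleotides, usually A, count molecules once, and state that I include acceptor reached after a second donor.

I'll report 100 × Σ(I × a) / [U + Σ(I × c)], noting that the formula is unvalidated and sensitive to amplification or cloning bias.

Last, the donor-derived signal should roughly match the no-acceptor lane, allowing for competition between templates. If both are negligible, gels alone will do under these conditions. If sequencing fails, I'll call the longer-product fraction an upper bound and any control-subtracted figure approximate.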